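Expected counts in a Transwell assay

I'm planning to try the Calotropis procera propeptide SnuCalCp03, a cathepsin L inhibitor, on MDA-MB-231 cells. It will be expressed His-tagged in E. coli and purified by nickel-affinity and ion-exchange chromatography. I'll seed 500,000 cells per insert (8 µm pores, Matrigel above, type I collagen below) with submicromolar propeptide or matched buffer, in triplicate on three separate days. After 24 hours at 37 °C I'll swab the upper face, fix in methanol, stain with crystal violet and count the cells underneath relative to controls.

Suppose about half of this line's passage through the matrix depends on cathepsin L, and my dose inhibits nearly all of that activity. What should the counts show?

If half of the passage needs cathepsin L and nearly all that activity is blocked, I start from a treated count just over half of control. That holds if the wells differ only in inhibition and the counts stay proportional to passage.

The first thing matched buffer lacks is whatever co-purifies from E. coli, particularly endotoxin, which can stimulate invasion and might offset the inhibition. How much would be there? A propeptide of roughly 10–15 kDa at 0.5 µM is about 5–8 µg/mL. Even at 1,000 endotoxin units per milligram after two columns, that contributes under about 1 ng/mL. Lipopolysaccharide is usually applied at hundreds of times that level to drive invasion in such cells. Erasing the effect would require doubling the remaining passage, which seems unlikely unless the preparation is very dirty.

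Next I wonder about crowding, which wouldn't cancel in a ratio because the controls would hit a ceiling first. Half a million cells is about one monolayer on a six-well insert, but roughly ten on a 24-well insert. The smaller underside holds a few tens of thousands of cells, so around 5–10% would have to cross to fill it. Passage of a percent or two through a substantial Matrigel layer would remain countable, whereas a thin coat could let it saturate. That depends on the format and coating, and would be obvious in the stained controls.

Swabbing, fixation and staining should affect both groups proportionally, so I see no further bias there.

I expect roughly 50–60% as many cells beneath the propeptide inserts as beneath the controls, with the remainder crossing independently of cathepsin L. I would confirm that control undersides show separate, countable cells, and with 24-well inserts I would reduce seeding to about 50,000–100,000 if they approach confluence.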